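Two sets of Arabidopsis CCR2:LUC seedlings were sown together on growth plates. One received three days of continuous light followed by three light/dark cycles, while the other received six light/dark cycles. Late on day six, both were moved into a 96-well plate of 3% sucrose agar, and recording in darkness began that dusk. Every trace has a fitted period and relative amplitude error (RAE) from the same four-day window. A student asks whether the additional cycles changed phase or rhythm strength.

Write a group's mean phase as P = B + E + d × w. Here B is the baseline, E is the effect of its entrainment schedule, w is the number of light/dark cycles spent in the wells, and d is the delay per such cycle. Limited evidence puts d near one hour over the first few cycles, which can also increase damping and failed fits.

Subtracting one group from the other gives ΔP = ΔE + d × Δw.

In this experiment, all entrainment took place on growth plates and recording began on the evening of transfer. Thus w is zero for both groups, and ΔP = ΔE whatever the value of d.

For strength, let S be the sum of fitted RAEs, F the number of failures and N the total seedlings. Scoring failures as 1 gives (S + F) / N. Every trace was fitted, so this reduces to the ordinary mean, S / N.

The student should therefore compare second-peak times and mean RAEs as usual, with confidence intervals, and interpret differences as effects of the lighting schedule.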